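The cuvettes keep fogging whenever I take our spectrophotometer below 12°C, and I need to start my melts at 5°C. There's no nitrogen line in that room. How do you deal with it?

Purge the sample compartment with dry air, which works as well as nitrogen for this. An aquarium pump pushing air through a column of indicating Drierite or molecular sieves is enough, with a filter after it to catch dust. Feed the tubing into the purge port or under the lid, cover gaps without letting light in, and run about 1 to 2 litres per minute.

Load dry, stoppered cuvettes at room temperature and purge for 15 to 20 minutes before cooling. Keep the lid shut and the air flowing whenever you're below about 20°C, including on the return ramp. Fogging at 12°C means that's roughly your room's dew point, and you need it near 0°C or lower. Test by holding a buffer blank at 5°C for 15 minutes and watching 320 nm, where a rising signal indicates fog. Record that wavelength during your melts too.

For just a few runs, a tray of fresh silica gel left in the closed compartment overnight may be enough, provided you load quickly. If you run melts daily or exhaust the desiccant too fast, a secured cylinder of dry air or nitrogen is less trouble. Don't bother wiping cold cuvettes, because opening the lid lets more moisture in.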